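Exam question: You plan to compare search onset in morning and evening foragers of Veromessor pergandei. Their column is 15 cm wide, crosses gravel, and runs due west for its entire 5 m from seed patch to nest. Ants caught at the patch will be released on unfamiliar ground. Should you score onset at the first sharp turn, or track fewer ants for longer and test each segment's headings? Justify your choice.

Model answer: The first method infers a change of behaviour from a change of course. That is ambiguous wherever following the route would itself make the animal turn. After an L-shaped trip, for example, these ants can turn onto the next leg's bearing even on strange ground, probably through path integration, so that search is scored a segment too early.

This error requires a second leg with a different bearing. The column described runs west throughout, so a sharp departure from west cannot be a continuation of it. The conventional criterion is reasonable, and longer tracking would sacrifice sample size needlessly.

I would score the first sharp turn, measure its distance from release, and compare those distances between morning and evening ants.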